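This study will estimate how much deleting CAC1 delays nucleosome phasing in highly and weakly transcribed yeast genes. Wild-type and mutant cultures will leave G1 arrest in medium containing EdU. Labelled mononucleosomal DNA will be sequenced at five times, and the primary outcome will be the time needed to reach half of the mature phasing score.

Identical dosing will not be taken as an adequate control, because EdU tolerated by wild type may cause checkpoint activation and major replication problems in cac1Δ, distorting the estimated delay. Before collection, each genotype will be released with and without the planned dose and assessed by DNA flow cytometry, plus Rad53 phosphorylation where feasible. A mutant lag independent of EdU will prompt review of the strain and synchronization. Any EdU-dependent disturbance will require retesting at lower exposure or transferring both genotypes to isotopes. Phasing curves will be fitted only under labelling that preserves normal replication in both.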